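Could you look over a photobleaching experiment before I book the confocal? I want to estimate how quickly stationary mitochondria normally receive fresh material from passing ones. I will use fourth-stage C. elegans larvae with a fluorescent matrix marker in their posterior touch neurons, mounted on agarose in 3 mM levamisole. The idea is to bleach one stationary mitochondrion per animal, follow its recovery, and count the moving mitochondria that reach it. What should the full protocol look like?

The main change is to immobilize the larvae without a drug. Your estimate depends on passing traffic, and 3 mM levamisole raises the moving fraction in these cells from roughly a fifth under membrane restraint to roughly two fifths. The drug raises it even when the mount stays the same. Levamisole on agarose also gives more frequent encounters between moving and stationary mitochondria, which are the very events you intend to count. The drug itself probably slows anterograde movement as well.

1. Select fourth-stage larvae and load them in drug-free buffer into a microfluidic device with a flexible polydimethylsiloxane (PDMS) membrane.

2. Press the membrane onto each animal. A pressure of 14 psi is workable. Keep your chosen value for all recordings.

3. Choose one stretch of axon and one displacement threshold for calling a mitochondrion moving, and apply both throughout.

4. Inspect a short movie from each group or session. Confirm that jitter falls below the threshold and that small, faint moving mitochondria are equally easy to detect, since missed ones mean missed encounters.

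5. Record before bleaching. For each animal, calculate moving fraction = number moving / total number. Measure anterograde and retrograde speeds as separate quantities.

6. Bleach the stationary mitochondrion and follow it with fixed imaging settings. Subtract background, correct for fading during acquisition, and express recovery relative to the prebleach signal.

7. Divide the number of encounters by the observation time. Report that rate alongside recovery, with the animal as the replicate, and keep any levamisole recordings out of this dataset.

8. State the restraint and pressure with your estimate. Compression may suppress some movement, so describe the value as turnover in drug-free, membrane-held larvae.

Get the device holding worms steadily first, then book the confocal for drug-free recordings.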